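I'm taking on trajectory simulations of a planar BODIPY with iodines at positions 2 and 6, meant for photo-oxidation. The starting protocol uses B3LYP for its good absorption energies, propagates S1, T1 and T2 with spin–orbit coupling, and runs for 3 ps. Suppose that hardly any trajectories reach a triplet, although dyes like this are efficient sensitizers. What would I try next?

Longer runs are tempting, and 3 ps may well be short. But this model is cut off just above the states that were validated, and truncation can remove distant partners that supply most of an interaction. More sampling cannot restore them.

All three retained states are ππ*, linked by a few cm⁻¹. The iodine lone-pair nπ* states, coupled by hundreds, lie above my cutoff, so I could be understating crossing. Adding them with B3LYP might look like a cure, but it puts these charge-transfer states over 1 eV too low, inflating their mixing.

I need to add the high states and get their energies right together. First comes ADC(2), with ten or so singlets and triplets each, extended to reach the nπ* and C–I σ* states. Then I'll choose a functional that doesn't badly undershoot them, probably M06-2X or Tamm–Dancoff BHLYP. I'll rerun with about six excited singlets and ten triplets, confirming that count against the couplings.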